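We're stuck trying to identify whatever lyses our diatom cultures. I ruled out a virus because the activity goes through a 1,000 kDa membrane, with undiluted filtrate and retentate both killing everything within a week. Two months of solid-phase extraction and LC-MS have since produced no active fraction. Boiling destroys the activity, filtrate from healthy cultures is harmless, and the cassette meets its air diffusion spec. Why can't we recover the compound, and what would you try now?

My best bet is that it is a virus after all. Some diatom viruses are only about 20 to 40 nm across and can pass a 1,000 kDa membrane. Cutoffs are nominal and pore sizes vary, so a little of a larger virus may get through too. The air test excludes gross defects without proving virus retention. Even slight passage could kill everything within a week because the agent multiplies, so undiluted fractions would look identical. Heat sensitivity and failed solvent extraction also fit.

Test for replication first. Pass lysate through a 0.2 µm filter, add it to healthy culture at 1:100, and repeat after each lysis for four or five rounds, alongside healthy filtrate controls. A toxin dilutes away, while a virus keeps killing. Meanwhile, titrate retentate and permeate in tenfold steps to one in a billion, using exponentially growing cells and watching for two to three weeks. The retentate will probably be far more potent.

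If it propagates, exclude small bacteria with 0.1 µm filtration and antibiotics, purify by endpoint dilution, and concentrate at 30 to 100 kDa for electron microscopy and sequencing, titrating that permeate to confirm retention. Cover both RNA and single-stranded DNA, as both are common in diatom viruses. Save lysate now at 4 °C and minus 80 °C.

If activity fades with passage, suspect a protein that your extraction denatures. Test protease sensitivity and fractionate in aqueous buffer by size exclusion or ion exchange.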